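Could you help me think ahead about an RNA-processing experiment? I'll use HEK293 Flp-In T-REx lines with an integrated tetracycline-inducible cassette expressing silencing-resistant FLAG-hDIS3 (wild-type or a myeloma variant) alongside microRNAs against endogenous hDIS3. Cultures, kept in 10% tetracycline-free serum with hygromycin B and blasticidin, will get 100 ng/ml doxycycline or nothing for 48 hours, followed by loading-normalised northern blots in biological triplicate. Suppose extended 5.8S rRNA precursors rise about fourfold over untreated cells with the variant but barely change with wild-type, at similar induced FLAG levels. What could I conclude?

Doxycycline switches on both the microRNAs and the resistant transgene, so each line progressively replaces its own hDIS3 with the FLAG-tagged copy. Because hDIS3 helps the nuclear exosome trim the 3′ ends of 5.8S precursors, a poorly functioning replacement lets extended forms accumulate. Doxycycline, the tag and the knockdown are unlikely explanations, since the wild-type line shares them and barely changes, and similar FLAG levels argue against a simple shortage of variant protein.

You could therefore conclude that the variant is impaired in supporting 5.8S precursor processing or clearance in these cells, whereas wild-type hDIS3 sustains it. The fourfold rise measures precursor accumulation, so it need not equal the fold loss of enzyme activity.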